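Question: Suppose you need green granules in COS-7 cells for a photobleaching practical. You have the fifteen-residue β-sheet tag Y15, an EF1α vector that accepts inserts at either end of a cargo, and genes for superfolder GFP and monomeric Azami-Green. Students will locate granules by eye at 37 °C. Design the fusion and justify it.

Model answer: The task joins a small self-associating unit to a larger passenger. In any such fusion, order and passenger may both matter, because one sets the unit's surroundings and the other brings contacts of its own. Treating either choice as arbitrary could leave the class with evenly green cells and nothing to aim at.

The right choices are known only by observation. Superfolder GFP gives puncta, probably aided by weak dimerization, whereas monomeric Azami-Green looks diffuse even when anisotropy reveals clustering. On limited evidence, and without a known explanation, Y15 performs poorly when it forms the GFP fusion's last residues.

I would therefore encode start, full-length Y15, short glycine linker, superfolder GFP, stop. If the tag had to follow the GFP, I would place an HA epitope between Y15 and the stop codon.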